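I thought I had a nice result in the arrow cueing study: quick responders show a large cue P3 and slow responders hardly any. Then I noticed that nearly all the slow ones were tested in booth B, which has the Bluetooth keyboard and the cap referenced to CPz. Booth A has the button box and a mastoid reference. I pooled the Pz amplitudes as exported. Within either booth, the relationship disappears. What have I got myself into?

Your result is most likely a booth artefact. CPz sits beside Pz and picks up much of the same P3, so referencing to it subtracts most of the component. Bluetooth keyboards can also add tens of milliseconds, making booth B participants look slow. The data should be salvageable:

1. Re-reference everyone to the same mastoid reference if booth B recorded it. Otherwise, restore CPz and use an average of the channels both caps share.
2. Match filters, baseline and measurement window, then re-extract Pz. The booth difference should shrink sharply.
3. Refit with booth as a covariate, expecting the relationship to stay absent.

You can still ask whether larger P3s precede faster responses across trials within each person, which avoids fixed booth differences. For future sessions, use wired button boxes and identical references.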